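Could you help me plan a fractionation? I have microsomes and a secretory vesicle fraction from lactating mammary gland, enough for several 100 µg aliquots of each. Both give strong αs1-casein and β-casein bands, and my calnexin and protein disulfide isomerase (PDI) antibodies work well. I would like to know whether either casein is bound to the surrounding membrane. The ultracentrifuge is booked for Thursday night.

Most people would start with carbonate at pH 11.2, but in casein-filled organelles it leaves some luminal protein behind, even with saponin, DTT and 1 M KCl added. Part of that residue floats, so it looks bound even on a gradient. You need to disperse the casein micelles as well as open the vesicles.

Keep everything at 4°C with protease inhibitors. Dilute each aliquot five- to tenfold to 250 µl in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. After 30 minutes, spin at 110,000 g for an hour and save the supernatant. Wash in 10 mM HEPES and repellet.

Bring the membranes to 60% sucrose in 2 ml, overlay with 2 ml of 40% and 0.5 ml of 10%, and spin at 35,000 g for 15 hours. Blot everything beside an unpermeabilised control.

Trust casein in the top 3 ml only if calnexin accompanies it and PDI has moved to the supernatant. That check matters, since the buffer's advantage rests on qualitative rat blots.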